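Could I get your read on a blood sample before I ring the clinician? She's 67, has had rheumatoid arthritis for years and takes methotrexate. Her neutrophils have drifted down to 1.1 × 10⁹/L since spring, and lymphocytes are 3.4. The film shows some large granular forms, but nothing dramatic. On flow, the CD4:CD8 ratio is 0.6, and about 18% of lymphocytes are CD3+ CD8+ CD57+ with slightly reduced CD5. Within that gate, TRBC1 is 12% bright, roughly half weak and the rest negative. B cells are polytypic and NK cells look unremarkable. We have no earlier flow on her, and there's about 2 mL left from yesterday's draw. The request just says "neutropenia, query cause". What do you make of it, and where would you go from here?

I'd tell the clinician this is suspicious for T-cell large granular lymphocytic leukaemia, but clonality is unproven. Rheumatoid arthritis, neutropenia and about 0.6 × 10⁹/L CD8+ CD57+ cells fit, although reactive cells can also have reduced CD5. Methotrexate toxicity and Felty syndrome are the main alternatives.

Report the TRBC1 result as indeterminate. Counting the weak cells as negative gives 12% positive, just below the usual 15% cutoff, while counting them as positive gives an unremarkable 62%. Weak staining is a common artefact with TRBC1 alone, even in benign samples, so it neither proves nor excludes a clone.

Today, reserve about 1 mL, if it's EDTA, for T-cell receptor gene rearrangement and STAT3 sequencing. Restain the rest with TRBC1 and TRBC2 together if available, adding CD16 and a gamma/delta antibody. Gate by phenotype, exclude gamma/delta cells and use her CD4 cells as the internal control. Over 85% of either isoform indicates restriction. If surface CD3 is reduced or both isoforms stain weakly, repeat with cytoplasmic staining.

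On the call, ask about infections, spleen size, other drugs, and methotrexate dosing, and suggest checking renal function, B12 and folate. Recommend haematology referral, with any methotrexate change agreed with rheumatology, since it also treats LGL leukaemia. Fever needs a same-day count and assessment.

A clone with a STAT3 mutation would strongly support the diagnosis, though an unmutated result wouldn't exclude it. Repeat the flow in three to six months to establish persistence.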